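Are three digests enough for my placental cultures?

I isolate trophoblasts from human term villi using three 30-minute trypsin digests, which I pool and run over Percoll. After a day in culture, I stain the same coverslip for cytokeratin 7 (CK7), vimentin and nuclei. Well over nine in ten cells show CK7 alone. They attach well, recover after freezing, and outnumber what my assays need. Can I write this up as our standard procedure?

Yes, keep your three digests. The time to distrust an early pool is when it is sparse, attaches poorly and contains many cells with both CK7 and vimentin. That can happen with gently digested early rhesus villi, where better trophoblasts arrive in rounds 4–8 and CK7 staining alone hides the difference. You stained for vimentin on the same coverslip and your cells lack it, so that hidden impurity is absent. Your yield is also sufficient. Write up the procedure as it stands, including the double stain for each preparation.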